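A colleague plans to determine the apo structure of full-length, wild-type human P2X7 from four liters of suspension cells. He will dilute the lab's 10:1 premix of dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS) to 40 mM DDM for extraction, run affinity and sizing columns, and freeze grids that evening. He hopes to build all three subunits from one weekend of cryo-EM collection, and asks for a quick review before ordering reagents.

A cryo-EM map is an average of many particles, so a region appears clearly only when enough of them hold it in the same position. Human P2X7 purified at low CHS can divide into two classes that look almost identical outside and within the membrane, while only one shows the cytoplasmic cap, C-cys anchor and ballast. Mouse and rat receptors do not share this difficulty. His weekend could therefore yield a good map with little to build on the cytoplasmic side.

The line I would change is the premix. At 10:1 by weight, it supplies only about 3 mM CHS. Extraction with 40 mM DDM and about 17 mM CHS, twice the usual mouse level or close to 2:1 by weight, gives human maps that contain the cytoplasmic domain. That makes it a sound starting recipe, although it does not prove that a shortage of CHS causes the weak density.

His columns can use the standard mouse buffers. He should order CHS Tris salt and make a dedicated extraction mix delivering about 17 mM.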